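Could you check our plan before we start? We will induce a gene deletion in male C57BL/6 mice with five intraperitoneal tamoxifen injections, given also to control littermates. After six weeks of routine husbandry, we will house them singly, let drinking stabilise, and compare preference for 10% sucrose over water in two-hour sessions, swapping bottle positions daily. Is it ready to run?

Side bias is the usual objection, but your daily swap deals with it.

Injections alongside a score divided by total drinking made me pause, because a procedure that disturbs a denominator can manufacture an effect. An unfamiliar injection just before this test can raise water intake, probably through stress, so preference falls with sucrose intake intact. Such experiments need daily vehicle injections until water intake settles.

That response needs a fresh injection, however, and subsides on injection-free days. Your last needle comes at least six weeks before testing, so there is nothing to habituate the mice to. Run the sessions as planned, calculate preference as usual, and compare the genotypes.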